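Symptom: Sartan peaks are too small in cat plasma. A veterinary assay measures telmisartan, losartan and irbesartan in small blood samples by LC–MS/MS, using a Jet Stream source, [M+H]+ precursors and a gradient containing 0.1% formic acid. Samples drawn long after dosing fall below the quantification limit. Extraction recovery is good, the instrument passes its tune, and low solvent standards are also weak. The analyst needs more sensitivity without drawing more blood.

On this source, most sartans give about ten times more [M+H]+ signal with 1 mM ammonium fluoride than with 0.1% formic acid, so change the additive first. Inject replicates of a 5 ng/mL standard with each, flushing between them and widening the acquisition windows. Divide each drug's mean fluoride area by its mean formic acid area, and confirm that signal-to-noise also improves. This check matters because the evidence is limited and some sartans gain less. The benefit is class-specific, so expect only modest changes for acidic herbicides or perfluorinated acids in negative mode.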